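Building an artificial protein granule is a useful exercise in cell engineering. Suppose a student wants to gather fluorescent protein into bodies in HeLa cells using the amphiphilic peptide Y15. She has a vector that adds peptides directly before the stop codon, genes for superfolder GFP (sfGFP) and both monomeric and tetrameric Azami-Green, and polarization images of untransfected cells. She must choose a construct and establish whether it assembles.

**Position the tag first.** The convenient vector leaves Y15 at the extreme C-terminus, where a well-expressed fusion may assemble only weakly. Place the full fifteen-residue tag after the start codon, followed by a short glycine linker and the protein. Where the tag has to come after the protein, follow it with an HA epitope before the stop. This guidance rests on sfGFP alone, its mechanism is unexplained, and other tails may not work. For any new cargo, test both arrangements against the tail-free one at comparable expression.

**Match the cargo to the goal.** The tag drives assembly, but growth into visible bodies appears to need contacts between cargo molecules as well. Tetrameric Azami-Green gives strong puncta and is the best choice here. It can also recruit co-expressed tagged monomers. Weakly dimeric sfGFP forms mainly nuclear puncta and needs a nuclear export signal for cytosolic work. Monomeric Azami-Green clusters while appearing diffuse.

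**Verify the result.**

1. Prepare an untagged control and one in which a central proline interrupts the tag's β-strand.
2. Record parallel (I∥) and perpendicular (I⊥) emission, and remove the untransfected-cell background from each.
3. Compute the anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), in which G compensates for detector bias. Neighboring fluorophores exchange energy, so assembled sfGFP gives roughly half the control value.
4. Classify diffuse cells by their anisotropy. A reduced value suggests submicroscopic clusters. An unaltered value suggests that assembly failed, and tag position and expression should be examined first.
5. Obtain independent confirmation by sedimenting lysates or co-precipitating two differently labeled fusions. Controls should remain largely soluble and should not co-precipitate.

**Respect the limits.** These granules behave like solids and recover very little after photobleaching. They are unsuitable as reversible reporters or as models of liquid condensates. The positioning rule should not be assumed for other classes of clustering tag.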